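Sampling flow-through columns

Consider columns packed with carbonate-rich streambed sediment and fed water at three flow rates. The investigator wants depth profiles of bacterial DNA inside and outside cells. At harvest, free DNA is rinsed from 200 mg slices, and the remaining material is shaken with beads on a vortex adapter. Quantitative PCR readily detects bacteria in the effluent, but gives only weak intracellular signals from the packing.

A weak signal may reflect poor recovery. Whatever drives the beads, grains present during lysis may capture DNA or protect cells, and the loss can outweigh the contribution of attached bacteria at ordinary sample loads.

Begin, therefore, by separating cells from packing. Wash each slice gently with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone, then twice with 400 µL of buffer. Settle the grains each time at 500×g for 10 minutes. Centrifuge the combined washes at 10,000×g for 30 minutes, keeping all spins at 4 °C. The liquid supplies extracellular DNA, and only the pellet is beaten.

This advantage is not universal. Published experience is mixed, and soil, compost and sludge may do better with solids restored. For each packing, add known numbers of gram-positive and gram-negative cells to replicate slices, and compare the proportion recovered from pellet, grains and their mixture in the same buffers. Exclude the grains, or extract them separately, when the mixture falls below the pellet. Confirm with native 16S yields and profiles, since established biofilms probably detach less readily.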